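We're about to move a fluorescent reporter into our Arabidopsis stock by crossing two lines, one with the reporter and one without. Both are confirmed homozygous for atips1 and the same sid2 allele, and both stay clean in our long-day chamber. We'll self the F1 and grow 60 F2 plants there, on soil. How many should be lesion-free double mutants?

All of them should be. Forecasting a family from a supposedly recessive suppressor can go wrong, since heterozygotes may behave differently in a new background. In atips1, a single sid2 allele blocks lesions, probably by holding salicylic acid below a threshold, so clean plants in a segregating family are often heterozygous.

That confusion needs a functional SID2 allele somewhere in the cross, and neither parent has one to give. Every descendant will be homozygous at both loci, so dominance never comes into it.

Expect 60 clean double mutants. Choose among them by their reporter as usual, with no need for extra plants or SID2 genotyping.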